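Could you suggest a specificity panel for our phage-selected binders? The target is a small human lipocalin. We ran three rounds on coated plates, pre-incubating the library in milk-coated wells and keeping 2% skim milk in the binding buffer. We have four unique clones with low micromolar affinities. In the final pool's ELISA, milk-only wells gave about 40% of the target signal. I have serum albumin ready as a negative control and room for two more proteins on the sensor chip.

The usual plan tests albumin and assumes depletion removed the milk binders, but depletion can leave them behind, and a clone that recognises a relative of your target may pass the albumin test. Milk is rich in β-lactoglobulin, which shares the lipocalin fold. Your high milk-only signal makes it especially urgent to test.

Give purified bovine β-lactoglobulin the first slot, and check the other milk proteins for relatives by fold and sequence. Keep albumin, and use the last slot for an unrelated protein with a charge like your target's.

Titrate each clone against target and β-lactoglobulin in twofold steps from about 0.08 to 10 µM, keeping the orientation and fitting model identical. Test the unrelated proteins at 10 µM, and run the parent scaffold against everything.

Report Kd(β-lactoglobulin)/Kd(target), treating any Kd above 10 µM as approximate. A ratio near one means no discrimination. If selectivity is poor, consider changing blocker and counter-selecting with purified β-lactoglobulin, then remeasure. How often depletion fails is unknown, so let each clone's titration decide.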